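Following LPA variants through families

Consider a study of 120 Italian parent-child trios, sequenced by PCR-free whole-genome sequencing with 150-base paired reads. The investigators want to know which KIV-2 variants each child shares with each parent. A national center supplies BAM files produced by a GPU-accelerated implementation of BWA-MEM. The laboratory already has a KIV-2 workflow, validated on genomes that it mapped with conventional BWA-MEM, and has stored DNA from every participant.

The important detail is that these genomes were aligned outside the validated pipeline. A reimplementation may agree almost everywhere yet, with its own settings and reference, divide reads differently among nearly identical kringles. Extracting from the supplied files and realigning to one unit preserves that division: omitted reads remain absent, and foreign reads appear as variants. Whole-genome coverage offers no protection. Evidence on which upstream changes matter is sparse, so each should be treated as unvalidated.

The analysis therefore begins with remapping. Obtain the raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Align all reads to the whole genome with the validated aligner, version, options and reference. Remapping only the LPA region would inherit the center's selection. Omit this stage only if a subset processed both ways yields matching calls.

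Next, assign subtypes by counting LPA reads with the motif spanning the T allele at KIV-3 exon 1 position 86. This imperfect marker of KIV-2B is established only in Europeans. The threshold is the mean plus two standard deviations in known noncarriers sequenced comparably. Above it, extract the whole repeat. Otherwise, leave out the first-exon region of the KIV-2B unit, the third copy in transcription direction. Always use strict boundaries and keep multimapping reads.

Realign the extracted reads to one unit and call fractions down to about 1%, where depth permits. KIV-2B variants at exon 1 positions 14, 41 and 86 should have similar fractions and should not occur in nearly everyone.

Finally, compare a subset with repeat-specific amplicon sequencing, calculating F1 = 2TP/(2TP + FP + FN) by subtype. Agreement between relatives is no substitute, because they can share the same mapping artifact. The resulting calls show who carries a variant, but cannot identify the copy that holds it.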